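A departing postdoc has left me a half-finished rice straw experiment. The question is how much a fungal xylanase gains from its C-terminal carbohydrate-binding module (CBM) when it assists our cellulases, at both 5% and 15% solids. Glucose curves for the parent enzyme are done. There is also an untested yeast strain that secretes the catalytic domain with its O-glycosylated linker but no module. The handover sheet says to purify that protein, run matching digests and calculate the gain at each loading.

Before following the sheet, I want one more strain. Suppose the deletion protein does badly. With only two proteins, I could not tell how much comes from the missing CBM and how much from the linker now trailing free. A glycosylated remnant can raise the required dose to a few times that of the catalytic domain alone. The literature is divided, and behavior in dilute slurries may not carry over, so I'll check at both loadings.

My first job is cloning the domain alone into the yeast used for the other two, and verifying that the inherited construct stops just short of the module. I'll map the last catalytic helix from a related structure and end my construct several residues after it, before the Ser/Thr-rich sequence begins. An annotated boundary alone isn't enough, because cutting into that helix might loosen the fold.

Second come melting curves for all three. Digests must run well below the lowest melting point, and an unstable short construct gets a longer ending.

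Third, I'll determine activities per mole on isolated xylan and on straw. Passing the xylan and stability checks won't clear the linker of suspicion. I'll load moles of enzyme throughout, without adjusting for activity units.

Fourth, at each solids level I'll run all three side by side with the same cellulase charge and sampling time. The highest dose will be at least a hundred times the lowest, with many small doses.

Fifth, I'll interpolate D, the dose reaching a chosen glucose release. I'll repeat that for several targets and carry replicate error through, distrusting ratios from nearly level stretches.

Last, my table will list D(domain)/D(parent) as the net gain from CBM and linker, and D(deletion)/D(domain) as the remnant's effect. The handover calculation equals their product. Wherever the remnant ratio is close to one, that calculation was adequate. Wherever it is clearly higher, I'll quote the net gain first and show both. The gain may well be smaller at 15% solids. I'll also add a footnote that a linker can act differently without its module, so neither comparison captures the CBM entirely by itself.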